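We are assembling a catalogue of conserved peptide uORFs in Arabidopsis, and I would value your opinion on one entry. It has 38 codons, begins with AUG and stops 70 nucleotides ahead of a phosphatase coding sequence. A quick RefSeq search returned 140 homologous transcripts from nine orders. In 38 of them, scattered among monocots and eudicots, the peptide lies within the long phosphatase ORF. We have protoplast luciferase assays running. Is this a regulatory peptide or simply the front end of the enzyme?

Keep it as an unresolved candidate and test it in your protoplasts. Your provisional fused fraction is 38/140, about 0.27. A real regulator, such as the S-adenosylmethionine decarboxylase uORF, can be fused in roughly a quarter of transcripts throughout flowering plants. An N-terminal fragment can look much the same, so rejecting yours for its spread would be guesswork.

First, firm up the count. Run tBLASTx against RefSeq transcripts with the E-value limit at 2000 for this short query. Accept only transcripts whose largest ORF also matches the phosphatase in frame at E below 0.1. A uORF match inside that ORF, in any frame, is fused, and all others are separate. Recalculate fused / (fused + separate), provided ten or more remain.

Second, put known plant regulators through the identical search to verify that they fall below 0.3. If so, set yours aside only if it reaches that value. The cutoff's error rates are unknown, and just one family shows that regulators come close to it.

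Third, confirm that the same stretch of peptide is conserved in at least three orders. Take one sequence from each order and look for a median pairwise Ka/Ks below 0.5. That supports selection on the peptide under either explanation.

Fourth, examine protein entries and annotated isoforms. If the fusions remain widespread, flag the entry as ambiguous. You may omit it from a conservative catalogue while still pursuing it experimentally.

Finally, build luciferase reporters with the native leader and with a version frameshifted across the conserved region, returning to frame before the stop so that both start and stop are preserved. Calculate translation as (activity / co-transfected control activity) / normalized reporter mRNA. A rise in the mutant supports repression that depends on the sequence. No rise is inconclusive, as a metabolite or condition may be missing. The sequence could also serve both roles in different isoforms.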